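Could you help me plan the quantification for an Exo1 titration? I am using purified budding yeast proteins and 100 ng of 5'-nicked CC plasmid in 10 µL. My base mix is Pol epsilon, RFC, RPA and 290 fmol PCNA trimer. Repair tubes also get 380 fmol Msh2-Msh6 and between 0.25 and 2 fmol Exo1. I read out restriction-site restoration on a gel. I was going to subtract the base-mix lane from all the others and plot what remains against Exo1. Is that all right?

Subtracting the base-mix lane is the standard treatment, and its weakness is that it assumes the background stays constant as proteins are added. That fails with abundant Pol delta, which restores the site by strand displacement. A slight excess of Msh2-Msh6 over PCNA nearly eliminates that product, so subtraction removes too much. Your polymerase is Pol epsilon, which does not displace the nicked strand. Although your ratio is about 1.3, there is no displacement signal to lose, and your plan is fine.

1. Prepare one master mix and divide it among the tubes, so that DNA, polymerase and accessory proteins are the same throughout. Balance the storage buffers across the additions.

2. Include the base mix alone and the ordinary omission controls, one lacking Exo1 and one lacking Msh2-Msh6. The base mix and the tube lacking Exo1 should both show little or no product.

3. Incubate the titration and controls for the same time, stop them together, and digest them under identical conditions. Digest a plasmid with an intact site alongside to confirm that cutting goes to completion.

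4. Image the gel without saturating the bands, and check that the two product fragments have their expected sizes. For each lane, divide the summed product intensity by the sum of product and unrepaired DNA.

5. Subtract the base-mix fraction from each repair fraction, as you proposed. Any small signal there is ordinary assay background, such as substrate that was already cuttable.

6. Plot net product against Exo1, and repeat with independently assembled reactions to estimate the scatter. Use the rising part of the curve to compare activities, since a plateau means something else has become limiting.

Use the tube lacking Msh2-Msh6 to judge how much repair depends on that protein. You do not need to change your PCNA concentration or add a PCNA titration.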